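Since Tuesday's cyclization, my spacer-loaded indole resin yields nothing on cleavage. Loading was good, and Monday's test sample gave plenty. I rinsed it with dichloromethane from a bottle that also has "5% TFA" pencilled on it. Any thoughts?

That rinse very likely cleaved your product, since 5% TFA is enough to release many amides from an indole linker. Save the rinse and all subsequent washes, even if they're already in the waste flask.

1. Shake a little of the bottle's contents with water and test the water with pH paper. Strong acidity supports the pencilled label.
2. Concentrate an aliquot of the rinse and run LCMS, looking for both cyclic and linear material. Side chain protecting groups may still be on.
3. If it's there, evaporate with toluene, finish any deprotection, and purify as usual. If the rinse came before ring closure, check the drained coupling solution too. Recovered linear material can be cyclized at about 1 mM with PyBOP and DIPEA after removing the TFA, provided its side chains are still protected.

If the bottle is neutral or the washes are empty, the next suspect is cross-linking during cyclization, giving oligomers that elute poorly. Cleave a sample with 95% TFA and analyze the evaporated filtrate directly, because small greasy rings can also vanish into the ether during precipitation. Oligomers call for lower loading, around 0.2 mmol/g.

If the washes are gone, remake the batch with fresh dichloromethane, and relabel that bottle before it catches someone else.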